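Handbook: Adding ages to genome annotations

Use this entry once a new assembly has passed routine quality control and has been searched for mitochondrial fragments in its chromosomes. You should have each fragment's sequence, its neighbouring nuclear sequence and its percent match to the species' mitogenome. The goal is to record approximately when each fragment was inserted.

1. Extract the same locus from independent assemblies, using its flanks to ensure orthology.
2. Measure each copy's identity against one mitogenome. Presence is insufficient, because mitochondrial reads can apparently overwrite a correctly placed fragment.
3. Question any copy several points above its counterparts. Reading 98% for a true 90% understates age about fivefold.
4. Settle conflicts or missing comparisons with flank-anchored raw long reads, since these come from the nucleus.
5. Date only confirmed sequences, which will usually be most of them. Mark the remainder "unverified, possibly much older."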